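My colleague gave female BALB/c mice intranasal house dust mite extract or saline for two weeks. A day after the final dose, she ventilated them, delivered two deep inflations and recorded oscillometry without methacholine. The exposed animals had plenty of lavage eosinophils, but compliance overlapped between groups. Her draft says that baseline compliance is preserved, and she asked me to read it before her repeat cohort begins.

Most people would first add mice or run a pressure–volume loop from 3 to 40 cmH₂O. Neither helps much. In this model, expect compliance to look about 3% lower by oscillometry and 6% lower by that loop, even when a full-range loop from degassed lungs would put it about 35% lower. The shared starting volume is probably what matters.

Her draft should read, "Small-amplitude measurements detected no difference, and a substantial full-range deficit remains possible."

She should measure the repeat cohort within three days of dosing and end each session with a terminal maneuver. Under deep anesthesia, she should give pure oxygen for about five minutes, occlude the airway for another five, inflate slowly to 40 cmH₂O and deflate to −10 cmH₂O. After checking for leaks and incomplete degassing, she should take ΔV/ΔP on the deflation limb, around 3–7 cmH₂O, as her primary outcome. About four mice per group may suffice, although that estimate comes from one laboratory and needs checking against her own variability.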